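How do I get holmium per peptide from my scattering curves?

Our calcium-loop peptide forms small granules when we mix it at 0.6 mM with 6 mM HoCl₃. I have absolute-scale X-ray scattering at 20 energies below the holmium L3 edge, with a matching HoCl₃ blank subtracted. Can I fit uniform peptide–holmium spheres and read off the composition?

That could overestimate binding roughly tenfold. Granules can accumulate salt that your blank does not remove, and a uniform sphere credits all of it to the peptide.

Give the sphere three components: peptide·Hoₓ, peptide-free HoCl₃ and water. Each solute gets its own density and volume fraction. Fit the nonresonant, cross and resonant terms together, writing the holmium density as xn₁ + n₂, where n₁ and n₂ are the number densities of complex and salt. Report only x. Scattering cannot fix this split uniquely, so confirm it by measuring metal and peptide in washed pellets.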